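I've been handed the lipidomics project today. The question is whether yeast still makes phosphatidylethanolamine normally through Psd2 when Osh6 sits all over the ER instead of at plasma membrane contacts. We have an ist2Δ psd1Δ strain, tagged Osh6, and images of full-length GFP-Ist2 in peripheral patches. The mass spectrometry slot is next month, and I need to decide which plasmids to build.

The usual move would be to cut off Ist2's plasma-membrane-binding end, residues 878–946, but what remains can mislocalize and apparently aggregate. Low phosphatidylethanolamine might then just mean that I'd lost functional Ist2. I can't count on the native promoter or dim transformants to save me. A prenyl anchor rescues the truncation, so the disordered tail seems to need holding at both ends. That also rebuilds the contact, which defeats my purpose.

I'll try grafting the Osh6-binding region, 704–761, onto a well-behaved ER resident. This is untested, so I want several versions, including 23- and 40-residue spacers on the ER side. The truncation stays as a comparison.

Other labs have mixed results, and the aggregation is only inferred from images, so I need to look for myself. I'll image everything in the null background beside full-length Ist2 and an ER marker. I want a nuclear ring, no recurring stray puncta, and Osh6 recruitment that a binding-site mutation removes. Only grafts that pass go on to the phosphatidylserine reporter, growth without ethanolamine, and lipidomics.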